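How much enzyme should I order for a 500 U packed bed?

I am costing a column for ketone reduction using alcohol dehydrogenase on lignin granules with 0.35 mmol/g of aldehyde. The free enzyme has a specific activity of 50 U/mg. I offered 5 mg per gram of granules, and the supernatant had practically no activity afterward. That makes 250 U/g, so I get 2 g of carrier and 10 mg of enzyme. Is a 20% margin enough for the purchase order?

Hold the order, because 250 U/g is only what left the solution. On lignin, expect less than a fifth of that to remain usable, and possibly far less at your aldehyde density. Sparse groups probably leave the enzyme lying against hydrophobic backbone, which costs more activity than extra covalent links would. Fix the surface first and then size the bed.

1. Prepare granules with about 1.5 mmol/g of aldehyde. Load these and your current ones at 5 mg/g for identical times, adding a higher density if you can. The gain could be severalfold or more, but it is poorly pinned down, and no benefit is established beyond 1.9 mmol/g.

2. Treat spare granules with sodium borohydride, wash them, and load them likewise. If they still take up much of the enzyme, the lignin is adsorbing it without aldehyde coupling.

3. Assay the washed granules and rank them in U/g. So far you have only yield, which is (offered units − supernatant units) / offered units. You also need recovery, which is U/mg of bound enzyme divided by your 50 U/mg.

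4. If yield and control binding are high while recovery is low, mask the surface. Soak aldehyde granules overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride and wash. Then load for an hour in 10 mM phosphate, pH 8, and assay again.

5. That attachment is reversible, so wash a sample with 3 M sodium chloride and then ethanol, and follow the protein on a gel. Anything released only by ethanol still had hydrophobic contacts. Check on another sample that activity survives repeated reactions in your feed.

6. Divide 500 U by the best measured U/g to get the bed mass, and multiply by 5 mg/g to get the enzyme requirement.

If recovery were 10%, for example, you would need 20 g of granules and 100 mg of enzyme before adding any margin. If it stays below about 1% despite coating, price another carrier.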